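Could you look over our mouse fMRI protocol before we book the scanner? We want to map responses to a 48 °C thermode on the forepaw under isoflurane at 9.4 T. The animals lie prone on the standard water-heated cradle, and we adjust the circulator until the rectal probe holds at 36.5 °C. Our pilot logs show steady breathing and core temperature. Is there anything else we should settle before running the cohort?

Find out how hot the belly gets. An anesthetized mouse loses heat over most of its body, and your floor replaces the deficit through one small patch. Approximately:

contact temperature − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

A conventional cradle can therefore reach 44–47 °C against the skin while the rectal reading is normal and the back stays near 35 °C. Heat nociceptors start firing around 40–42 °C, so your baseline may contain continuous noxious input. That could suppress the forepaw response through diffuse noxious inhibitory control.

I would proceed in this order.

1. Calibrate thin fiber-optic probes, including inside the magnet. Some read almost 5 °C low at your field strength.
2. With a mouse in the bore and its core temperature stable, measure between skin and floor directly over the pipes, at mid-trunk and at the front. Record back, scalp and air temperatures too. Report each site separately, since an average conceals the hottest patch.
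3. If any contact exceeds about 39 °C, cut heat loss so the water can run cooler. Simply turning it down would chill the animal. Ideally, suspend the mouse on a grid in a chamber with independently heated floor and shell, with air near 36 °C.
4. Confirm that rectal, dorsal and ventral readings stay within about 0.5 °C of target.
5. Measure the stimulus at the paw and compare it with those readings. Your 48 °C setting might deliver only 46 °C, no hotter than the original floor may be.

For your pilots, repeat the measurements with their cradle, coil and water settings, or report skin temperature as unmeasured and a possible confound.

These ranges rest on limited evidence, and receptors may be cooler than the interface. Uniform warming has not been shown to enlarge fMRI responses.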